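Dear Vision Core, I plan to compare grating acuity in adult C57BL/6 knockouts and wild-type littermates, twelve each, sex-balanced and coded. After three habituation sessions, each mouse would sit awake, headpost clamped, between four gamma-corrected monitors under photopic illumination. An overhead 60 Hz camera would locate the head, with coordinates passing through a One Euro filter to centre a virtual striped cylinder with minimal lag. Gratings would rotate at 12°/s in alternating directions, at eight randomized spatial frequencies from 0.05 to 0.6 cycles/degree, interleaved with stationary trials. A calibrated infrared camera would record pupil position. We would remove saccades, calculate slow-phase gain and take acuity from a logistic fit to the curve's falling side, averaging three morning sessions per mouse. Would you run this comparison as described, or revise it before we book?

With the head clamped, your readout is the optokinetic eye reflex, and the main question is whether anything besides spatial vision could shift its falloff between genotypes.

The overhead tracking and One Euro filter might raise concerns about lag in a freely moving mouse. Here the head position is essentially constant, so the filter merely steadies the cylinder's centre. It does not process the pupil signal and cannot attenuate your measured slow phases. Restraint would defeat an assay based on head turning, but leaves the eyes free to follow the grating.

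Knockouts could differ in eye size or oculomotor strength, changing apparent or real gain. However, a uniform scaling changes the height of the fitted curve without moving its midpoint, so locating the falling side offers useful protection, as does your camera calibration. Photopic illumination and gamma correction should keep mean luminance steady across gratings, limiting pupil changes that track spatial frequency. Randomized order spreads fatigue across the curve, while alternating directions and stationary trials expose spontaneous drift or nystagmus.

At a fixed 12°/s, temporal frequency rises with spatial frequency, from 0.6 to 7.2 Hz. That is well within an ordinary monitor's capability. A severe temporal processing defect could still lower the threshold, but this is inherent in optokinetic acuity, and nothing you describe suggests one. Your range should also cover the falloff, since a rough expectation for the reflex limit in this strain is 0.4 to 0.5 cycles per degree, with room below to detect impairment. Littermates, habituation and consistent morning sessions address the likely differences in background, stress and time of day.

I would book and run the comparison as described. I am fairly confident that none of these risks is large enough to justify a revision, and that a shift in the falling side of the curve would reflect a real difference in optokinetic grating acuity between your knockouts and their littermates.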